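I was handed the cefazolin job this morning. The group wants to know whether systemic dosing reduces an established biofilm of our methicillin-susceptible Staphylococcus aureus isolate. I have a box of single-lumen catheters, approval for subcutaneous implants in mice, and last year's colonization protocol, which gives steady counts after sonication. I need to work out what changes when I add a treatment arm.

Whole tubes were fine for growing biofilm, but how would cefazolin get inside? No blood passes through, and tissue and immune cells will stop up the lumen. I could end up counting bacteria that barely met the drug and blaming cefazolin.

So I'll cut every piece open along its length before inoculating, then seat it lumen down on the tissue, in control mice too. I don't know how much this will gain, as the evidence is sparse. Keeping some whole tubes in my pilot will let me check.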